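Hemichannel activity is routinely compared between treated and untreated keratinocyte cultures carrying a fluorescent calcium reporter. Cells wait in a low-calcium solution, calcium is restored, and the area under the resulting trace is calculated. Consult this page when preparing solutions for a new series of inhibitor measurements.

1. Begin with 15 minutes in 60 µM Ca2+. Dropping to 20 µM favors opening but can abolish the delayed wave that contributes most of the area, sharply reducing sensitivity.
2. Restore Ca2+ to 2 mM and record for ten minutes, because the wave peaks minutes after the brief spike.
3. Look for both phases in unblocked controls. A lone spike may reflect unsuitable solutions, so check them first.
4. Compare several starting concentrations, since evidence for the cutoff is sparse. Use whichever best distinguishes blocked from unblocked cells.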